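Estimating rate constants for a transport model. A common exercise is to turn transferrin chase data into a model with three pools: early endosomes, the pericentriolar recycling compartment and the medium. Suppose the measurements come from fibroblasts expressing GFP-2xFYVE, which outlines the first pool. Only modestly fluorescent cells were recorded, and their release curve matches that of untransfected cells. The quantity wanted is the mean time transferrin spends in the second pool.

That pool may be missing. Expressed 2xFYVE sequesters PI3P and, like a Vps34 inhibitor, can disperse the Rab11a compartment even at modest expression. Release stays normal, apparently proceeding directly from early endosomes, so a good fit could assign a residence time to an absent structure.

Before fitting, load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks. Compare central Rab11a and its overlap with transferrin against untransfected and non-binding probe controls. If either is reduced, obtain the model's data from probe-free cells, fixed at successive times and stained for EEA1.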